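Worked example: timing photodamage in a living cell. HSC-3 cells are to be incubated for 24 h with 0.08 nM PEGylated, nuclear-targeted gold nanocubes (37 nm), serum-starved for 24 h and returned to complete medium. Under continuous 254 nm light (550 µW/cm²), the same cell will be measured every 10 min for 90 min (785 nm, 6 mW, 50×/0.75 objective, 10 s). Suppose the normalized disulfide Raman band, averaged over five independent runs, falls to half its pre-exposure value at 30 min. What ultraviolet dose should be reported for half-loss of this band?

I get the dose by multiplying irradiance by time: 550 µW/cm² × 1,800 s = 0.99 J/cm². The band, near 500 cm⁻¹, reports disulfides close to the gold, and 254 nm light can break these directly or through excited aromatic residues. But would it halve with the lamp off?

My main suspect is the Raman laser. Focusing 6 mW into a spot about 1.3 µm wide gives roughly 5 × 10⁵ W/cm². However, 785 nm is weakly absorbed by cells and lies far from the resonance of isolated 37 nm cubes, which I estimate would warm by only around a kelvin. Clusters would get warmer, but their heat dissipates almost immediately between readings. By 30 minutes the cell has received only four 10-second acquisitions, and these would have to destroy a substantial share of the sampled disulfides. I think that unlikely under such ordinary live-cell Raman conditions, and would expect a roughly steady band without ultraviolet. A lamp-off series would confirm it.

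I also wonder about particles drifting out of focus or changing their enhancement. That would mostly scale the whole spectrum, which normalization largely removes, so it is a poor explanation for selective halving across five runs.

I would report about 1.0 J/cm² (9.9 kJ/m²) at 254 nm for half-loss of the normalized band. I would label it the incident dose, since the overlying medium absorbs some ultraviolet, and note that readings were spaced 0.33 J/cm² apart.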